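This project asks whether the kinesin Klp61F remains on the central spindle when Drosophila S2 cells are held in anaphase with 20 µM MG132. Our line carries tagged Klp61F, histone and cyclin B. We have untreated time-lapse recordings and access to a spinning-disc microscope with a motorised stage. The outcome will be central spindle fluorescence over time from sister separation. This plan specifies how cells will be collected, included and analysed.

An arrested anaphase arises when inhibition takes hold after enough securin has been degraded to release the sisters, but while cyclin B remains. Addition at onset achieves this in human U2OS and RPE1 cells. In S2 cells it comes roughly 30–60 minutes too late, so we would be measuring normal exit. Since onset cannot be forecast that far ahead, we will treat first and select afterwards.

**Collection.** We will mark many metaphases in drug-free medium, with no preference for those that look ready to separate. After one baseline round, we will add MG132 to 20 µM, log the time and leave it in. All positions will be imaged about every five minutes for at least an hour. Selected cells will then be followed, faster if needed, until at least two hours after dosing.

**Inclusion.** Lead time equals anaphase onset time minus addition time. Cells with leads of about 30–60 minutes will be candidates. Earlier cells are expected to exit and will not count as evidence of inactive drug. Cells still in metaphase after the window will probably remain there and will be tallied separately.

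**Timing check.** The window is based on few cells at one dose, and its yield is unknown. We will plot fate against lead time in the first session, and repeat this if dose or temperature changes.

**Confirmation.** Judged from its whole movie, each candidate must retain separated, condensed chromatids without nuclear reformation long after controls exit. Cyclin B should remain visible, particularly at centrosomes. In a separate dish, we will add 10 µM RO-3306 after 30–60 minutes of arrest, which should prompt almost immediate exit by inhibiting Cdk1.

**Measurement.** We will quantify Klp61F only in frames preceding any return to a metaphase-like arrangement. Traces will be aligned at onset and compared with untreated anaphases, since persistent Cdk1 activity may itself affect localisation.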